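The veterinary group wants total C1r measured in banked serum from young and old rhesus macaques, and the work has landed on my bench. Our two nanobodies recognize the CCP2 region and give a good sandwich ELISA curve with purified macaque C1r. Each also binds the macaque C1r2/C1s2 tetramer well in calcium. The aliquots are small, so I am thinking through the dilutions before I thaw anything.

None of that purified material contained C1q. In the animals' serum, C1r will mostly be packed into whole C1, where my nanobodies may be unable to reach it, even after a hundredfold dilution. Since that assembly needs calcium, I should chelate the calcium deliberately. I will make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA for the initial 1:100 step, all later dilutions and the calibrators. I am extrapolating to macaques, so a spare serum and purified C1r get tested with and without EDTA first. Improvement in serum alone would support unmasking.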